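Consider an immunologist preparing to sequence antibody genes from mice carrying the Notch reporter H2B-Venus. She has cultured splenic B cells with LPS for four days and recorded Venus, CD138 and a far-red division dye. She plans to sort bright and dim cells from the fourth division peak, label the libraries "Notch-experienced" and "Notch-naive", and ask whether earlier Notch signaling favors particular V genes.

Venus fluorescence arises when signaling drives synthesis of a tagged histone, which daughter cells then share. Matching divisions controls for that sharing, but within a generation, cells further toward the plasma cell fate are more often dim. Moreover, about half of marginal zone cells start dim despite high Hes1, and these appear more primed to differentiate. The "naive" library could therefore be rich in descendants of Notch-dependent cells.

She should define her groups before culture. She can sort follicular, bright marginal zone and dim marginal zone founders, splitting the last two at the histogram valley, and measure Hes1 or Dtx1 in each. Other pathways also regulate these genes, so they provide supporting evidence only. She should then culture the groups separately and compare V genes at matched division number and CD138 level, naming each library for its founders.

The evidence for this precaution is correlative and comes from one mouse line. Her existing data allow a check: divide the fourth peak into CD138 bins and see whether the dim percentage climbs.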